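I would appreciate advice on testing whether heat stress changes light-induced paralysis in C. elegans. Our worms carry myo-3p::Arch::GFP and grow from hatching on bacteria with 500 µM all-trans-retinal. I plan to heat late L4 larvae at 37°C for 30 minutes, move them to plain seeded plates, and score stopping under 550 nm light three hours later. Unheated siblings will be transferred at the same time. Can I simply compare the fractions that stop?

Your Arch is driven by myo-3, a constitutive body-wall muscle promoter, so the protein has been present and loading retinal throughout growth. You can go ahead with the comparison.

Moving worms off retinal is a problem when heat shock is what starts Arch production. Free retinal then appears to run short within about 6 hours, before Arch becomes fully effective at about 12. In your experiment the heat is only a treatment. Bound retinal lasts, and loaded Arch should comfortably cover three hours on plain plates.

Keep both groups in the dark at 20°C after transfer. Calibrate the light as power divided by illuminated area, and run an intensity series so that a saturating dose does not hide a difference. Score crawling before illumination, because heat alone can slow worms, and then record the fraction of moving animals that stop. Include the usual siblings raised without retinal to reveal responses to light itself. Repeat with independent plates on several days, score blind, and compare the heated and unheated response curves.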